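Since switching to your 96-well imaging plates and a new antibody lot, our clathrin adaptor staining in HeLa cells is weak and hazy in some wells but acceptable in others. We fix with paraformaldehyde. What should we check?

Because some wells are fine, I would first suspect uneven focus or liquid handling in the new plates. A poorer antibody lot should affect every well, although it could make marginal staining less forgiving.

- Refocus a bad well manually. If the puncta sharpen or DAPI was hazy too, update the plate definition and autofocus offset, match the correction collar to the bottom thickness, and check that the plate sits flat.
- Look for patterns by edge, row or pipetting order, which suggest drying or uneven fixation. Use at least 50 µl of antibody and 100 µl washes, aspirate a few columns at a time, and seal during incubations.
- Standardise fixation with fresh 4% paraformaldehyde for 10 to 15 minutes, then 0.1% Triton X-100 for 5 minutes. If cytosolic haze persists, try 0.05 to 0.1% saponin throughout instead.
- Spin the new antibody and titrate it at half, the same and twice your usual concentration, using one master mix per dilution.
- Check cell density, since crowded or rounded cells show puncta poorly. Resting the plate for 20 minutes at room temperature after seeding evens them out.

To separate plate from antibody, stain both lots, if you have any old stock, on the new plate and your previous format, with secondary-only controls. If the problem follows the plate, send us its lot number, a well map and example images.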